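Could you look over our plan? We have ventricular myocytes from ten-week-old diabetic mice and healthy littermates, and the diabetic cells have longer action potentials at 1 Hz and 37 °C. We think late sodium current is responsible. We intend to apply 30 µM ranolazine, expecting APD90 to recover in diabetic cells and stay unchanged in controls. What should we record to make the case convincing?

Change the drug that carries your main test. In mouse ventricular myocytes, 30 µM ranolazine prolongs APD90 even while inhibiting late sodium current. Mice have very little IKr, but ruling out that familiar off-target leaves others open. Block of other potassium currents is plausible, although the mechanism is unknown. A failed rescue could therefore make you abandon a correct hypothesis.

1. Use the more selective blocker eleclazine at 10 µM, and predict shortening. If you keep ranolazine, give it a separate arm and predict prolongation.
2. Treat the healthy littermates' cells too. Expect eleclazine to shorten their APD90, since basal late current appears to contribute to repolarization. Their percentage response may resemble that of diseased cells, so shortening in diabetic cells alone would not establish a diabetes-specific mechanism.
3. Verify inhibition in voltage clamp. Apply one-second steps from −120 to −20 mV every ten seconds. Subtract the current left when N-methyl-D-glucamine replaces external sodium, integrate from 350 to 800 ms, and divide by capacitance. The drug-free values will also show whether diabetic cells have more late current.
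4. Record action potentials before and during exposure to the same concentrations. For each cell, calculate 100 × (drug APD90 − baseline APD90)/baseline APD90.
5. Measure triangulation as APD90 − APD25, because the effect may be confined to late repolarization.
6. Run vehicle recordings of equal duration to exclude drift.

If both compounds reduce late current while moving APD90 in opposite directions, suspect additional targets of ranolazine and base your interpretation on eleclazine.

These expectations rest on limited evidence at one concentration per drug, so estimate effect sizes in a pilot before fixing animal numbers. Faster pacing and intact hearts need their own tests, and the results should not be carried over to patients.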